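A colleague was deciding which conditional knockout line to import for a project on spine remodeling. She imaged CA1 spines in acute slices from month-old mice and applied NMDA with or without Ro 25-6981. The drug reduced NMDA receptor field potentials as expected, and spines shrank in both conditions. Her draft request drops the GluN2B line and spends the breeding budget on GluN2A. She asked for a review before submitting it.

Keep the GluN2B line in the request until you have repeated the imaging against vehicle with 2 µM conantokin-G, added 40 minutes before recording and maintained throughout. This peptide competes for the GluN2B glutamate site, where agonist binding triggers shrinkage without needing ion flow. Ro 25-6981 acts allosterically and leaves that signal working even with the current cut in half, so your smaller field potentials do not justify excluding GluN2B. If the peptide prevents most of the shrinkage, prioritize the GluN2B knockout, which also covers uncertainty about the peptide's selectivity.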